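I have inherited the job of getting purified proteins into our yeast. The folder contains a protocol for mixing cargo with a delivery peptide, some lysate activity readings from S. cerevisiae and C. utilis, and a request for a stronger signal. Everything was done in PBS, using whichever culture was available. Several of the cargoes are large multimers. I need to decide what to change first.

These readings arise from enzyme that entered cells plus enzyme stuck outside, so I need trypsin-treated samples and peptide-free controls. My instinct is to digest the wall, but Xfect delivers even 465 kDa β-galactosidase about equally well without that trouble. Buffer comes first, then culture age. I will collect intact cells from YPD below OD600 1 and load them in unsalted 10 mM MES, pH 6.0. That should double or perhaps triple activity in C. utilis. Other strains are less certain, so I will compare against PBS at early and mid-log phase.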